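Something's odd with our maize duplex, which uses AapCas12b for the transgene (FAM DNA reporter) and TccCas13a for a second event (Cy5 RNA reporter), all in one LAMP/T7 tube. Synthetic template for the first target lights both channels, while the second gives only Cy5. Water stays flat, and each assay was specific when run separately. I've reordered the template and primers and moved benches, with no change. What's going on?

Most likely, activated AapCas12b is cutting your Cy5 reporter too. It can cleave RNA, including the mixed-base reporter TccCas13a prefers, which separate assays and water controls would never expose. This doesn't happen in every setup, so confirm it first.

1. Run the first target with both reporters but no Cas13a or T7. If Cy5 still rises, and disappears without Cas12b, that's your cause. Switch to a poly(U) reporter, which AapCas12b spares, and HheCas13a, which prefers it. HheCas13a can be weak in one pot, so screen primers and guides before committing, then check that abundant first target leaves Cy5 flat.
2. If Cy5 needs Cas13a, its guide is probably recognising transcripts from the first amplicon or a hybrid primer product. Check for shared construct sequence and primer overlap, then move the guide.
3. Optical bleed is unlikely with these dyes, but omitting the Cy5 reporter will settle it.

Clean water controls and fresh reagents argue against contamination. Until it's fixed, run separate tubes, since double positives are ambiguous.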